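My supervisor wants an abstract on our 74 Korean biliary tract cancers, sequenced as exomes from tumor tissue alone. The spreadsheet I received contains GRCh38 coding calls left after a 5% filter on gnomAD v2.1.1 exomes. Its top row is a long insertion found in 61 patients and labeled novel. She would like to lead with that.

A rushed abstract could announce an everyday polymorphism as a cancer hotspot. “Novel” tells me only that one old release lacks it, which can happen even to alleles most people carry.

Before writing, I will normalize everything and query current gnomAD exomes, genomes and Korean panels, preserving blanks as unknown. Any East Asian or Korean frequency over 5% disqualifies a call. The release change could eliminate around a quarter more variants, a thinly supported estimate I can check by running both versions. If the insertion survives, I will request normal tissue from its carriers.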